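Can identical conditions make a comparison unfair?

The enzyme caspase-8 seems poor at cutting the protein gasdermin E when proteases are compared in ordinary buffer. Lower the pH to 6.5, as can happen in stressed cells, and cutting improves markedly. The reason is unknown.

The light-driven catalyst deazaflavin seems sluggish in the DMSO-rich solvent used to dissolve its iridium competitors. It oxidises that solvent and consequently decomposes sooner, whereas it works quickly in aqueous buffer. In each case, the default penalises one contestant.

**Exercise**

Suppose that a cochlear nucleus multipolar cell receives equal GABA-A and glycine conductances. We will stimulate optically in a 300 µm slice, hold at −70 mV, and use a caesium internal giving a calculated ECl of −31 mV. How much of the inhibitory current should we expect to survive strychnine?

**Solution**

A single voltage, like a single pH or solvent, may treat two candidates unequally. The answer is half only if their driving forces match. These currents can instead reverse near −65 mV for GABA and −50 mV for glycine. Driving forces of 5 and 20 mV would leave one fifth, falsely suggesting glycine dominance.

This unexplained separation isn't found consistently across laboratories, so check each cell. Record current-voltage curves from −105 to +15 mV, with and without strychnine, and verify complete block with added gabazine. Correct for junction potential and series resistance, then subtract to recover glycine. Locate both reversals and compare slope conductances at −60 mV.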